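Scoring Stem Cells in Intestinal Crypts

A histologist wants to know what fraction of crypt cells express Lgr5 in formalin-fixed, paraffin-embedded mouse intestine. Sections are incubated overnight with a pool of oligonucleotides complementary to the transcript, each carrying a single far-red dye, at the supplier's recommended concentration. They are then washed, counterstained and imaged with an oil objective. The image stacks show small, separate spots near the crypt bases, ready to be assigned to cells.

Whether an overnight incubation calls for a change of recipe depends on what is in the solution. In hybridization chain reaction, paraffin sections left overnight with 60 nM of each amplifier hairpin can acquire false signal, probably because spare hairpins adhere to tissue or polymerize on their own. In that assay, it is worth testing 6 nM for the same length of time.

Here the dye is attached directly to the probes. There are no hairpins and no amplification, so that source of false spots is absent. Diluting these probes tenfold could leave fewer dyes on each transcript and weaken an already modest signal.

The histologist should therefore keep the recommended concentration and analyze the stacks in the ordinary way. Segment the cells, detect spots in three dimensions, and discard objects that also appear in a dye-free channel. Use a section without probe to assess autofluorescence, and villus enterocytes to estimate counts in nonexpressing cells. Set the cutoff above that background, confirm it by eye, and divide the positive crypt cells by all crypt cells scored.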